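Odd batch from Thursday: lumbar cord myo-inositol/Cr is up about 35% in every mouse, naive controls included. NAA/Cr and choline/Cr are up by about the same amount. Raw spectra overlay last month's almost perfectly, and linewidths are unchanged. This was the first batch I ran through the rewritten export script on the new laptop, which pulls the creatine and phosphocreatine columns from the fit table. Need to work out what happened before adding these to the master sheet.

My best bet is that the new script isn't summing creatine and phosphocreatine properly. Three ratios rising together with unchanged spectra points to a denominator about 26% too small.

I'll calculate one mouse by hand from the fit table, dividing by Cr+PCr. If that restores the usual values, I'll check whether the script drops a component or reads the wrong column, then select the fitted total by its exact header and re-export.

If the hand calculation is also high, I'll compare the basis set and fit settings with last month's, in case they changed with the laptop, and refit with the originals.

The batch stays off the master sheet until the script reproduces last month's numbers from last month's files. I'll keep that as a test for future edits. No rescans are needed.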